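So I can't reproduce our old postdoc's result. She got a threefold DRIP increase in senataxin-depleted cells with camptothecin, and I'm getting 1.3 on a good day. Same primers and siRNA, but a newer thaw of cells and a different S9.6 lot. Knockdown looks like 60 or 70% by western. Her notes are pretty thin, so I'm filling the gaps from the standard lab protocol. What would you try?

My first bet is insufficient knockdown, since a third of normal senataxin may be enough to clear hybrids. Try two transfections 24 hours apart with 20 to 30 nM fresh siRNA, harvest at 72 hours, and aim for at least 85% depletion.

Before that, compare your raw percent input with hers, which may survive on the qPCR machine. Lower recovery at positive loci or higher background points to the antibody or prep. In that case, test 2, 5 and 10 µg of S9.6 on one DNA batch, alongside another lot, with RNase H controls. Similar baseline recovery points to the cells, treatment or harvest.

Timing is the likeliest gap in her notes. Ask her whether she washed, trypsinized or lysed directly, and which sample was the denominator for that threefold. Washing and pelleting give trapped Top1 time to reseal, whereas immediate SDS lysis leaves nicks that probably let induced hybrids unwind. If you lyse directly, compare that in your next run with a PBS rinse and 15 minutes in warm drug-free medium. Camptothecin responses can also change within minutes, so try fresh drug at her dose for 5, 15, 30 and 60 minutes, keeping the drug-free interval fixed.

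If those don't help, compare your cells with a vial from her time, both mycoplasma tested and about 60 to 70% confluent. Should three runs with strong knockdown, a recovery step and clean controls still give 1.3, confirm with a second siRNA and take that result to your PI, because the original may have overestimated the effect.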